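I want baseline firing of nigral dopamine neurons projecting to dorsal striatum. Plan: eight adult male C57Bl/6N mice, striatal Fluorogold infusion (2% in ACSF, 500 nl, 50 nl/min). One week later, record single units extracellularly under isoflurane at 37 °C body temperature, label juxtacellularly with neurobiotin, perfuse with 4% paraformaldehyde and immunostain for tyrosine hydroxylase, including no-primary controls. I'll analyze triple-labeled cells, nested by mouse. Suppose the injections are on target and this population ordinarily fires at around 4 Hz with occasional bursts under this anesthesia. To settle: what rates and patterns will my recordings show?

Fluorogold is taken up by terminals, transported to the soma and retained in lysosomes. It is not inert: at percent concentrations it can damage tissue at the injection site and stress labeled neurons. Here, 500 nl of 2% puts 10 µg into the terminal field of a vulnerable cell type, with a week to act. Every analyzed cell must contain tracer, so all are exposed, and nesting by mouse cannot remove that bias. Tyrosine hydroxylase staining confirms identity but does not establish normal physiology.

I therefore can't expect these recordings to reproduce the native 4 Hz with occasional bursts. Rate and bursting may well be distorted, although I can't predict the direction or size, and any silenced cells would drop out unnoticed.

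Before the main experiment, I should titrate Fluorogold down, trying roughly 100- to 1,000-fold dilutions and detecting it by immunostaining. I should then compare rate, interspike-interval variability and fraction of spikes in bursts with anatomically matched dopamine neurons in ACSF-infused mice. Only a dose that leaves these unchanged will give a usable baseline.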